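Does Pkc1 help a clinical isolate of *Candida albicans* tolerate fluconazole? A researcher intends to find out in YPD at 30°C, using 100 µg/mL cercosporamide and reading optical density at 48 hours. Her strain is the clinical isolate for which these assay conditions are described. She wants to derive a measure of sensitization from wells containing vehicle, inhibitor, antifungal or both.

Check the partner drug first. In this isolate, cercosporamide misses terbinafine sensitization, so that pairing needs staurosporine and genetic confirmation. Her partner is fluconazole, which cercosporamide does enhance under these conditions.

Call the blank-corrected readings V for vehicle, C for cercosporamide, F for fluconazole and B for both. Fluconazole normally leaves the fraction F/V of growth. With the inhibitor present, the baseline becomes C, so the fraction is B/C. Sensitization therefore appears as B/C falling below F/V. She should keep the selective inhibitor and run the assay as planned.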